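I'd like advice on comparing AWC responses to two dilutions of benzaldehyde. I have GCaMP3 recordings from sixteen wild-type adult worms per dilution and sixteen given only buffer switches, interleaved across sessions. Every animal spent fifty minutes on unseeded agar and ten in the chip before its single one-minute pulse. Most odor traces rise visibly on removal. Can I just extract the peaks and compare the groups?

Yes, the ordinary peak analysis suits these data. The preparation becomes a concern when adults come directly from food, which can abolish the detectable AWC removal response, or when groups have gone without food for different lengths of time. All your animals had the same hour off food, and they are responding.

Define F₀ as mean fluorescence in one fixed baseline window and convert each trace to (F − F₀)/F₀. Take the maximum in the same post-removal window for every worm, including those with no obvious rise. Process the buffer recordings identically, because noise and spontaneous transients also produce positive peaks.

Plot the individual values with each group's mean. Report the difference between dilutions with a confidence interval, treating the animal as the unit and allowing for session, and show how each dilution compares with buffer.

State the sixty-minute interval in your methods. Labs do not all agree about the effect of feeding, so check fed animals directly if you later want to extend the conclusion to them. Your present comparison can proceed as it stands.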